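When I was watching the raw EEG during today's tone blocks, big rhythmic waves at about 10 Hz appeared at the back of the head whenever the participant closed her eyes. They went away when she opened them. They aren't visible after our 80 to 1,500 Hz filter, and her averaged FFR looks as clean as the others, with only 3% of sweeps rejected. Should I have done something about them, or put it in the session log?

No, you didn't need to do anything. That was her alpha rhythm, the normal 8 to 13 Hz activity that appears over the back of the head when someone closes their eyes and fades when they open them. It lies far below your 80 Hz cutoff, and a clean average with 3% rejection is a good recording, so keep it as it is.

Logging it is optional, but "Posterior alpha with eyes closed, FFR clean, 3% rejected" would cover it. For future sessions:

- Give everyone the same instruction about their eyes. Closed is fine if your protocol allows it, and often relaxes the face.
- Note if someone falls asleep, particularly if you are studying attention. Alpha fading while the eyes stay closed is an early sign of drowsiness.
- Keep artefact rejection after filtering, so that large alpha waves don't cost you good sweeps.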